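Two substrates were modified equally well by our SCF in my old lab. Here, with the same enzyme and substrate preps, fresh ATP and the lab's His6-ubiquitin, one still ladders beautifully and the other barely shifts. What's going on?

My best bet is the His6-ubiquitin, assuming you used untagged or a different stock before. The tag can strongly suppress modification of one substrate while sparing another of the same SCF, so the good ladder shows that your enzymes work but doesn't clear the ubiquitin. The stock may also be bringing in salt or imidazole, or contain less usable ubiquitin than the label says.

Run both substrates with untagged wild-type ubiquitin and the His6 stock side by side, at about 50 µM with the same E2, sampling at 0, 5, 15 and 60 minutes and blotting for the substrate. Include a third reaction with untagged ubiquitin plus a matching volume of the His6 stock's buffer. If that buffer inhibits, dialyse the stock using a 3.5 kDa membrane. If only the His6 protein fails, switch to untagged for both substrates, and recheck any other weak results or rankings obtained with that stock. Check the construct too, since a lysine mutant can still give a convincing ladder by modifying several sites on one substrate.

If the substrate fails with both ubiquitins, it may have suffered in the move. Spin an aliquot hard for ten minutes and compare total and supernatant on a gel, then try an unthawed aliquot if it has aggregated. If your F-box protein needs a phosphodegron, check that on a Phos-tag gel and repeat the kinase step, especially if you used to do it just before each assay.

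Should the substrate look healthy, compare your old and new buffer recipes, because extra salt or a pH shift can hurt one interaction more than another. A reasonable baseline is 30 mM Tris pH 7.5, 50 to 100 mM NaCl, 5 mM MgCl2, 2 mM ATP and 1 mM fresh DTT. Freshly neddylating the SCF can also rescue a marginal substrate. Before remaking any protein, ask your old lab for a little of their ubiquitin and buffer so you can recreate the reaction that worked.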